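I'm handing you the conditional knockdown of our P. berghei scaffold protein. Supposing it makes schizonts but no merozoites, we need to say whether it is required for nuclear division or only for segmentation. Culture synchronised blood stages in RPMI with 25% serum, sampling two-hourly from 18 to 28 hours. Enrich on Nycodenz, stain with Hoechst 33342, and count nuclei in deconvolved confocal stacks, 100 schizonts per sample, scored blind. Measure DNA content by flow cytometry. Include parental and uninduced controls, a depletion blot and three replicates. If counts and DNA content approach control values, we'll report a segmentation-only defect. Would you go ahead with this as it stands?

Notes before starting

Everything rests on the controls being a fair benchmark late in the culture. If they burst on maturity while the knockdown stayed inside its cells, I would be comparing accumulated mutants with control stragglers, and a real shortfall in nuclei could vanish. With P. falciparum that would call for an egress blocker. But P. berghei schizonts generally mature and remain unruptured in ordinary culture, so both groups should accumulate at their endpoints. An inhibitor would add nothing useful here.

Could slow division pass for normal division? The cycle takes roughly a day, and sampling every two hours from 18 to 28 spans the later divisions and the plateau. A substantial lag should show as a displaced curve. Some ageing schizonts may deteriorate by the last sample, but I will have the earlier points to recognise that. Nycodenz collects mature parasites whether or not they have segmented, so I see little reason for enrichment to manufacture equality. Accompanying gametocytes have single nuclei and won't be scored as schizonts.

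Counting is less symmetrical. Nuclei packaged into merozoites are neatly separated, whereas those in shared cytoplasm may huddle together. That would lower the knockdown count, but could anything raise it? Hoechst shows DNA and leaves the nuclear boundary invisible. Plasmodium segregates its chromosomes inside an intact envelope, so a nucleus that failed its last division could hold two separate foci, and I would score it as two nuclei. Its DNA content would be normal too. Both readouts could therefore approach control values with division unfinished, however sharp the stacks.

I won't run this as it stands. I'll report the spots as Hoechst foci and add a nuclear envelope marker to the late knockdown and control samples, counting foci per envelope. I'll call the defect segmentation-only if each genome has its own envelope, while an excess of shared envelopes would point to incomplete nuclear division.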